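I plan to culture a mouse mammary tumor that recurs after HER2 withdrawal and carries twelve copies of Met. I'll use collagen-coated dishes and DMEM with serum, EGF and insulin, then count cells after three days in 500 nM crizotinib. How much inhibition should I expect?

Your medium stands in for living neighbors, and a substitute that omits one of their signals can conceal whatever depends on it. In engineered heart tissue with certain channel variants, an adrenaline-like drug misses irregular beating that stimulating the attached nerves reveals.

Your missing neighbors are stromal cells, a source of Met's ligand, HGF. You may therefore see little inhibition and wrongly infer resistance, simply because the controls hardly divide.

Even amplified cells can need HGF, and your supplements may not replace it. Findings differ between labs, so check your line. Add 250 ng/mL from first plating, keeping a smaller dish without. Run crizotinib against vehicle both with and without HGF, and take starting counts so you can tell whether each control grew.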